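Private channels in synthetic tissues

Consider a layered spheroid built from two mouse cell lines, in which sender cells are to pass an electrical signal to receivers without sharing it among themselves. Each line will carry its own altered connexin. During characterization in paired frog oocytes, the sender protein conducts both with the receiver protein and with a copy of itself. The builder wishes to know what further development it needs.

Measured connexin selectivity can depend on the host cell. A protein that joins to itself in oocytes may do so undetectably, if at all, in mammalian cells. Immediate redesign could therefore sacrifice a suitable sender. Evidence for this discrepancy is narrow, and only a mammalian test shows whether it applies.

Label separate HEK293FT populations with green and far-red connexin fusions and grow them together. Score docking by cytometry as 100 × dual-labelled cells / transfected cells, omitting doublets. Challenge each protein with itself, its counterpart, Cx36 and Cx43, using roughly six replicates, incompatible controls and a check of membrane localization. Confirm by patching about ten cell pairs per condition in a line without Cx43 or Cx45, against untransfected pairs.

If sender and receiver conduct together, and neither exceeds background alone within acceptably narrow bounds, accept them despite the oocyte current. Further engineering is warranted when unwanted coupling survives the change of host. Spheroids carrying one protein in both layers provide the final control. A non-mammalian tissue would need a deciding assay resembling its own host.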